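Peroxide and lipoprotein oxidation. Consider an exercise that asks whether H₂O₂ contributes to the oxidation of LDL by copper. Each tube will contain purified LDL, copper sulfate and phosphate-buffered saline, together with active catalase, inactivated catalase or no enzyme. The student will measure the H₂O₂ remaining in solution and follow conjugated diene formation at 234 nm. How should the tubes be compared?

In human dendritic cells grown from monocytes for a week with catalase and matured with LPS, a medium assay can mislead, since external peroxide falls while the cellular oxidant signal rises. These tubes contain no cells, so there is no intracellular compartment to measure. Confirm that active catalase lowers H₂O₂, then compare the diene curves. Slower oxidation with active enzyme than with either control supports a role for peroxide. Take the solution measurements at face value and base the conclusion on them.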